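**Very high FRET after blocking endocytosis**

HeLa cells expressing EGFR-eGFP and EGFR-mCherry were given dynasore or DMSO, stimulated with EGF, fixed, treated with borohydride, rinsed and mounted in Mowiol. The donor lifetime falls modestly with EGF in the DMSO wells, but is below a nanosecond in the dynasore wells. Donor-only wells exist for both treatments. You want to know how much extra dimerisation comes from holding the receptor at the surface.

Test for drug fluorescence before calculating any efficiency. Dynasore emits in green and red, can survive this processing, and can spread through the mountant. Its light can drag eGFP's apparent lifetime from about 2 ns towards 0.7 ns without any FRET. Treated donor-only wells cannot reliably correct this, because the drug's share of photons varies with expression and donor quenching.

1. Mount cell-free, untransfected and donor-only samples, each with drug or DMSO. Image both channels at your usual settings.
2. In raw images, look for glow between cells. Check for a shortened donor-only lifetime.
3. Estimate f as drug-dependent counts in untransfected cells divided by total counts in expressing cells. The apparent lifetime is roughly (1 − f)τcell + fτdrug.
4. If possible, measure acceptor anisotropy under polarised donor excitation. FRET lowers it, so a rise suggests an artefact.

Unless the bias is well below your expected effect, switch to dominant-negative dynamin or knockdown, and confirm that uptake is blocked. If drug light dominates, report FRET as unmeasurable. Evidence across protocols is thin, so let your blanks decide.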